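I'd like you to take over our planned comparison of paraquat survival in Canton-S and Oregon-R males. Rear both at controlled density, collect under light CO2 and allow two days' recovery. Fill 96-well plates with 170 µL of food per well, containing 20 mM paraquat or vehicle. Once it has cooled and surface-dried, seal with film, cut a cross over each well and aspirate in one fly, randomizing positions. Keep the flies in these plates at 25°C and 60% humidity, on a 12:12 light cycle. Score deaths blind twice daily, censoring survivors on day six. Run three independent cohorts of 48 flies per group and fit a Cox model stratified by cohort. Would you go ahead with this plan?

Moving a survival assay from vials into wells means we should check that each fly still gets air, water and a safe surface. A standard well holds roughly 360 µL, so the food leaves about 190 µL of space, or roughly five millimetres of headroom. That prevents flight but lets a male stand, turn and feed. His oxygen use is roughly a few microlitres an hour, which would matter in a sealed well, but diffusion through the cut cross should easily replace it.

Next, can the food last six days without a transfer? Vials deteriorate largely because many adults foul them and larvae churn the surface. Here we have one male, no larvae and far more food than he can eat. Drying is more plausible, but the plug is several millimetres deep, mostly covered by film and held at 60% humidity. Randomized positions spread edge effects across groups, while cooling and surface-drying reduce the chance of flies sticking. If either strain tolerates confinement badly, we should see it in the vehicle wells.

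Then we come to the dose. Paraquat is a stable, nonvolatile salt, so it should neither fade appreciably nor travel into neighbouring wells. The strains might eat different amounts, but that is also true in vials. It would limit a claim about cellular resistance to oxidation, whereas our question is survival on paraquat food. Two days should be ample recovery from light carbon dioxide.

Finally, 20 mM should plausibly kill over several days, which suits twice-daily scoring, and the Cox model accommodates survivors at day six. Single housing also removes the shared-vial effects we would otherwise have to model.

I would go ahead as planned. I am fairly confident that the plate format poses little risk of a misleading strain difference over this short period.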